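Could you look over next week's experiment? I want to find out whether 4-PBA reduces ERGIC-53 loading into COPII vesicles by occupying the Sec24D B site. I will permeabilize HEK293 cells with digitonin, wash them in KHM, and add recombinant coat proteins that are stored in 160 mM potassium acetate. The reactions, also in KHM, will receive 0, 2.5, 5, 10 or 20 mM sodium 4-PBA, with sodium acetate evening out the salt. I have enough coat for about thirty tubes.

Your 10 mM dose would face over ten times as much acetate, which binds the same B-site arginines and could mask the drug's effect. Permeabilize as usual, but wash, resuspend and react in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Dialyze the coat proteins into chloride too. Balance salt with NaCl, since sodium acetate would give your control the most extra competitor. How much acetate interferes in budding is uncertain, so spend four tubes comparing both anions at equal ionic strength, with and without drug.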